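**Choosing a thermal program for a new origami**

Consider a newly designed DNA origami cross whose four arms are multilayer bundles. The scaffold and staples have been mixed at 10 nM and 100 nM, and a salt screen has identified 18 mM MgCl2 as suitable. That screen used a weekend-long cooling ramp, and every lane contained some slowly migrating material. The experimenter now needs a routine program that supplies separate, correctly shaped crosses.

The program should cover the folding window and little else. A broad ramp seems cautious, but elaborate structures can fold in 1–4 hours, sometimes entirely above 55 °C. Keeping them warm afterward appears chiefly to encourage multimers.

Locate the window by light scattering, which increases as staples add mass to the scaffold. Place the mixture in a temperature-controlled fluorometer with excitation and detection both near 350 nm. Denature at 65–67 °C, then descend by 1 °C about every 30 minutes, recording continuously. Melting curves place the window too high, and rapid cooling places it too low.

Retain the steps with large increases. Assign 10–30 minutes to those that level off quickly and about an hour to those that keep climbing. The finished program consists of 15 minutes at 67 °C, these holds, and a rapid drop to 4 °C.

Aggregates also scatter, so examine an agarose gel and image the extracted leading band. Support for this approach is qualitative, and some structures may require longer. If crosses are incomplete, reconsider the window and its holds.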